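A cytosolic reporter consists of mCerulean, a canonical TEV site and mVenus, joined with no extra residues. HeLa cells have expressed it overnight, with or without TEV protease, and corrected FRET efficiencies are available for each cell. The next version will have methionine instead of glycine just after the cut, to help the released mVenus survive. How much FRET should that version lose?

Intact molecules transfer energy and cut ones do not, so R = E(with protease)/E(without protease) approximates the uncut fraction. First-order cleavage at rate k for time t gives R = exp(−kt). A substitution that multiplies the rate by f therefore leaves exp(−fkt) = R^f.

With excess enzyme and an exposed site, kt can be large enough to hide the penalty, so methionine looks tolerated in vitro. In cells, an adjoining folded domain probably obstructs access, and over half the reporter can survive the night. Taking R = 0.5 and a very rough f of 0.1 gives about 0.93. Expect almost no FRET loss.

The remedy is to raise k. Keep glycine and insert about ten charged spacer residues, such as a FLAG epitope, before mVenus. This can bring cleavage near completion while preserving the acceptor. Compare designs at one subsaturating protease dose, seeking R near zero, little scatter and a calibrated donor-to-acceptor ratio near one. The estimate of f rests on little evidence, so check yours using f = ln R(variant)/ln R(glycine).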